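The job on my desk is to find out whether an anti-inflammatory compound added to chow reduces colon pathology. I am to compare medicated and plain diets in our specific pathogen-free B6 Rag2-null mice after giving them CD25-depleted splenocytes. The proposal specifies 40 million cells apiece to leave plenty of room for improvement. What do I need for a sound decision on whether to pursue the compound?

Above all, I need sick controls, and this dose won't give me any. Forty million cells bring enough conventional CD4 cells to prevent colitis in combination with B cells and undepleted CD25−Foxp3+ Tregs, each of which is essential. Both diet groups would have healthy colons, and I might discard a useful compound. Half as many cells from the same suspension cause severe disease. If we ever want more T cells, the B cells must come out first. I'll amend the proposal to 20 million intravenously, with close monitoring, humane endpoints and blinded histology.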